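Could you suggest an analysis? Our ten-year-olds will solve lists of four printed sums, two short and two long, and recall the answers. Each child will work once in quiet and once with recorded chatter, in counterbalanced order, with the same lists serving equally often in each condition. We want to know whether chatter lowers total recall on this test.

Your score depends partly on something you aren't studying, namely the kind of sum behind each answer. Such an influence distorts a comparison when one side gets more of the favourable items. Children recall long-sum answers worse, and in a fixed mix like yours, the longest waits fall mostly to short-sum answers. Someone estimating forgetting across delays would have to separate that cost or risk masking the loss.

You, however, are comparing whole lists, and both conditions contain the same ones. The cost may well occur, but it cannot create a difference unless chatter changes recall, which is exactly your question.

Use the ordinary paired analysis. Score recall against the answers each child gave, total it by condition, and estimate the within-child difference with a confidence interval, allowing for session order.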